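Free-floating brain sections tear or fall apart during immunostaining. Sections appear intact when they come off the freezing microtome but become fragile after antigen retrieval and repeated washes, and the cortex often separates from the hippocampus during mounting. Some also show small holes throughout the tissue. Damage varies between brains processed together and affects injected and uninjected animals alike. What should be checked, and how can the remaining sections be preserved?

The likeliest cause is uneven fixation, exposed by antigen retrieval, with the holes suggesting ice damage from incomplete cryoprotection. Compare the worst brains against perfusion and sucrose records, then mount an untreated section. Holes already present implicate freezing, while disintegration only after heating implicates fixation or retrieval.

Post-fix remaining sections in 4% PFA for 30 to 60 minutes, piloting a few to check staining. Skip retrieval if possible, or use citrate at pH 6 and 80°C for 20 to 30 minutes, cooling before handling. Wash gently in mesh inserts. Mount the weakest on charged slides and dry overnight before staining, which also keeps the loosely attached hippocampus in place. Store spares in cryoprotectant at −20°C.

Existing holes are permanent. For future brains, post-fix overnight, leave in 30% sucrose until they sink, and freeze rapidly.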